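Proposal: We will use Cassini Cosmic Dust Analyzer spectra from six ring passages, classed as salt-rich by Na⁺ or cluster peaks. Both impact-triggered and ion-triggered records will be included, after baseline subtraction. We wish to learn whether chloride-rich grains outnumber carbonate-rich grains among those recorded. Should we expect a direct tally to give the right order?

Review: These counts follow an admission rule, and such rules can silently exclude atypical members. In drug screening, for instance, keeping only receptor models with the familiar ligand pose can discard the best one, whose unusual pocket possibly fits other compounds better.

For that to distort a comparison, one of the compared groups must depend on the missing trait. Spectra triggered by Na⁺ lose that line, and phosphate-rich grains, without the usual clusters, probably slip out of the salt-rich class. Their abundance should be estimated from impact-triggered records alone.

They may well be missing here, but they enter neither of your counts. Chloride- and carbonate-rich grains remain recognizable by their clusters in both modes, and losing a third subtype cannot change which is more numerous. Tally both across all the records as proposed, and expect the right order within counting error.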